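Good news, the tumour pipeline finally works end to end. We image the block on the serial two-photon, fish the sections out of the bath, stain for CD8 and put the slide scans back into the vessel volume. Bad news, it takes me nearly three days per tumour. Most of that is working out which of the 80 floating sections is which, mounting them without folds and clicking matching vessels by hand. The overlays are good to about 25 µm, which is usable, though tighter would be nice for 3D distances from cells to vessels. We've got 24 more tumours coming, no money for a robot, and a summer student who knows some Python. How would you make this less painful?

I'd mix fluorescent agarose beads, about 90 µm across and visible on both instruments, into the embedding agarose. Aim for a few hundred per plane, each spanning at least two sections. Have the student align the volume on their centres, since gradual drift can skew 3D distances. Then match each scan's bead pattern against all 80, including mirror images, assign identities with SciPy's linear_sum_assignment and fit affine transforms. Errors under 10 µm are possible.

Trial one tumour, checking against clicked landmarks. If fewer than 20 beads per section survive staining, match vessel projections in elastix (rigid, affine, then gentle B-spline), keeping BigWarp for failures.

Meanwhile, see whether every fourth section gives the same distance distribution. If so, mount just 20. Emptying the bath every ten cuts also narrows the search. For fewer folds, float sections onto submerged slides in PBS with a soft brush.

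Section thickness may limit your 3D distances, because a flat scan loses each cell's depth. Confocal stacks of a few sections will show whether that matters.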